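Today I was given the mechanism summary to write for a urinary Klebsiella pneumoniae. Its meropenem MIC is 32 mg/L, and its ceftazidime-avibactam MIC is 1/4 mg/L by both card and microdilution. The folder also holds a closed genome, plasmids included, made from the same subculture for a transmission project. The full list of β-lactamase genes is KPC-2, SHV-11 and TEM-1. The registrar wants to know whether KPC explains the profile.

Is there any reason to distrust the obvious reading? There would be if I were using the ceftazidime-avibactam result to exclude a metallo-β-lactamase. Those enzymes depend on zinc, and standard media can hold so little that a producer tests susceptible by card and microdilution alike. With only MICs in hand, I would keep class B open and ask for a direct test.

But that error requires a class B gene, and here I have the finished chromosome and plasmids from the very culture that was tested. All three β-lactamases belong to class A. There is no NDM, VIM, IMP or other metalloenzyme for low zinc to conceal, so EDTA testing or zinc supplementation would have no discrepancy to resolve.

KPC-2 hydrolyses meropenem and is inhibited by avibactam, which accounts for both MICs. I will let the susceptible result stand and send the usual summary: "The carbapenem resistance is explained by KPC-2, a class A carbapenemase. The isolate is susceptible to ceftazidime-avibactam."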